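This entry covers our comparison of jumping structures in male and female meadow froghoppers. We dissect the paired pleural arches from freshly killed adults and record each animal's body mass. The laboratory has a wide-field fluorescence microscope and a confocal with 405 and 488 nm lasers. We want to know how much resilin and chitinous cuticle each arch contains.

1. Remove unfixed muscle with hyaluronidase and trypsin at 0.5 mg/ml for five hours at 37°C. Avoid proteinase K and collagenase, which digest resilin.
2. Photograph each arch under wide-field ultraviolet with DAPI filters to locate its resilin independently.
3. Stain overnight with 0.01 mg/ml Acridine Orange in PBS containing 1% Triton X-100. This step is essential because confocal autofluorescence cannot adequately separate the materials. Chitinous cuticle also fluoresces blue at 405 nm, so counting blue voxels would tend to overestimate resilin.
4. Dehydrate in ethanol and mount in methyl salicylate so that light penetrates the arch. Confirm on one specimen that the stain survives.
5. Record resilin with 488 nm excitation and 520–580 nm emission, and cuticle with 405 nm excitation and 410–465 nm emission. Set the detector offset on an unstained arch to suppress the cuticle's weaker fluorescence at 488 nm.
6. Segment the dye as resilin and the remaining blue material as cuticle. Check against the photographs, because the dye is not chemically specific.
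7. Multiply voxel counts by voxel volume. With an air objective, first multiply the z-spacing by about 1.54, or volumes will be roughly a third too small.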